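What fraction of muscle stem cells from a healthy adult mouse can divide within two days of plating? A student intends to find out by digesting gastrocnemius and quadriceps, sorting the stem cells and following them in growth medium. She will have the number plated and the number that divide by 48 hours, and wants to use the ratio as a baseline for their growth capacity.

A quick calculation would attribute to the cells a limit partly imposed by their isolation.

The ratio is the number of founders that divide over the number plated. To enter the numerator, a cell must both survive and divide, so:

Dividing fraction = fraction surviving × fraction of survivors dividing.

Every founder has first undergone dissociation, which activates p38 and JNK within 40 minutes. Isolation with SB202190 and SP600125 improves yield, survival and expansion, whereas ordinary isolation leaves the 48-hour dividing fraction roughly half as large. Plating extra cells cannot undo that history, so the remedy belongs in the preparation.

Use 10 µM SB202190 with 2.5 µM SP600125 during digestion, red cell lysis, staining and sorting. Use a tenth of each at harvest and in washes. Digest at 37 °C for 40 minutes in 2 mg/mL collagenase A and 3 mg/mL dispase II.

Other drug targets may contribute, so this reasoning does not automatically extend to other inhibitors. The student should isolate with this pair, plate without it, and report those conditions with her baseline.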